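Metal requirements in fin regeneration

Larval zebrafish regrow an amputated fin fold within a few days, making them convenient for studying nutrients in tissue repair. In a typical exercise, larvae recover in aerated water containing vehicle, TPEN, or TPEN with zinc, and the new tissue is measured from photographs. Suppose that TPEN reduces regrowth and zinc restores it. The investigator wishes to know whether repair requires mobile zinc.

These groups cannot identify the metal. Oxygen allows TPEN to remove tightly bound Cu(I) by trapping it as Cu(II), and zinc prevents this by occupying the chelator. Rescue therefore follows for copper dependence too.

After establishing tolerated doses, treat siblings in parallel with vehicle, TPEN, the cell-permeant Cu(I)-selective chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I). Inhibition by PSP-2 that disappears on loading implicates copper. Inhibition by TPEN alone favors zinc only if elemental analysis confirms that PSP-2 depleted copper, and it still leaves manganese and iron as candidates.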